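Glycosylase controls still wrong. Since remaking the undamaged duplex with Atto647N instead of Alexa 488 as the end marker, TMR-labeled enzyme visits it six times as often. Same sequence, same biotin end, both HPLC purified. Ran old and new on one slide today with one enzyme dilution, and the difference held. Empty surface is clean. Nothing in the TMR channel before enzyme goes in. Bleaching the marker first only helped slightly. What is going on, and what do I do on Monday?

My best bet is that the enzyme is binding the Atto647N. That dye is hydrophobic and positively charged, whereas Alexa 488 is hydrophilic and negative. It could attract the TMR or the protein itself, particularly when stacked on the duplex end. Bleaching leaves most of the dye's structure attached, so a small improvement is what you'd expect.

The other real possibility is that the new oligo carries lesions from synthesis, deprotection or labeling, which HPLC can miss and a glycosylase will find. Less likely, poor annealing has left single-stranded DNA on the surface.

On Monday I would do the following:

1. Check both duplexes on a native gel. If the new one shows free strand, reanneal by cooling slowly from 90 °C with a slight excess of the nonbiotinylated strand.

2. Image the old and new duplexes alongside an unrelated Atto647N DNA, ideally from another supplier. Frequent visits to both Atto647N constructs implicate the dye. If only your new duplex is busy, suspect that batch and have it remade.

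3. If you have enzyme carrying a different dye, try that too. Losing the extra visits points to an interaction between TMR and Atto647N, while keeping them points to the protein.

4. If the batch looks guilty, incubate it with active glycosylase, cleave abasic sites with alkali or AP endonuclease, and run a denaturing gel beside the old duplex and an untreated sample. Extra cleavage reveals damage.

The practical fix is to return to Alexa 488, which you already know works. If you need red, order a sulfonated dye such as Alexa 647 and check it against the old duplex. Include a unique restriction site, such as NdeI, about six bases from the labeled end. Should that dye also attract enzyme, you can then map the DNAs, cut the dye off in the chamber and wash before adding glycosylase. Score visits at the saved positions, excluding spots that stayed fluorescent. Alternatively, use unlabeled DNA with a short overhang and locate it after the movie by hybridizing a labeled oligo.

Keep the same marker on damaged and undamaged substrates. Any lesion data collected with Atto647N may contain these extra visits too, so recheck them before quoting rates.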